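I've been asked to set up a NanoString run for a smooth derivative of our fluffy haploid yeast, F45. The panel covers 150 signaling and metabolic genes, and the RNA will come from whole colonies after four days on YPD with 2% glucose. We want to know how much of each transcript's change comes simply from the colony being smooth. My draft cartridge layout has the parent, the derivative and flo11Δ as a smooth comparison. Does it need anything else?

It needs cis3Δ, and that is the strain my estimate should rest on. Both deletions make F45 smooth, but cis3Δ barely shifts expression, whereas flo11Δ shifts it a great deal, lowering TEC1, MGA1 and FLO10. With my draft layout, I'd be charging smoothness with changes that a smooth colony need not have. Counting transcripts with probes won't help, since the difference is already in the RNA.

So I want two independent isolates of each deletion, grown with the parent and derivative and confirmed smooth before harvest. I'll express replicate counts as fold changes over the same-batch parent, then compare magnitudes for the derivative's biggest responders. A gene that moves about equally, and the same way, in every smooth strain is a candidate effect of smoothness. One matched only by flo11Δ gets written up as reproduced by FLO11 deletion.

I should say "visible smoothness" in the report. If flo11Δ turns out to differ through cell packing, cis3Δ could understate what internal architecture does. I'll book a second cartridge and add the cis3Δ samples.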